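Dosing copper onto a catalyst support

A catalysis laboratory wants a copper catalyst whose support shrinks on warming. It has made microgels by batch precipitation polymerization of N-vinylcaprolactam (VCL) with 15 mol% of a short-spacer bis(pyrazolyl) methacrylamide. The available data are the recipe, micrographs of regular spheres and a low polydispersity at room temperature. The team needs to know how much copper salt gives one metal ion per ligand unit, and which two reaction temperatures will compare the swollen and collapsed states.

Both answers depend on what the particles contain, and the recipe cannot supply that. This fast-reacting, hydrophobic comonomer can form regular spheres while leaving VCL out. At this loading, the support may be almost entirely ligand polymer. A copper dose based on the feed would then be severalfold too low, and there would be no collapse to study.

Before adding metal, weigh a dialyzed, dried portion and record its proton NMR spectrum in deuterated chloroform with a known amount of benzyl benzoate. Integrate a pyrazole peak above 6 ppm that is clear of the standard. The ligand amount is n = n_standard × (I/H)/(I_standard/H_standard), where I denotes an integral and H its proton count. For sample mass m in grams, the required dose is n/m moles of copper per gram. Ignoring crosslinker, the VCL amount is (m − nM)/139.2, where M is the comonomer's molar mass.

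Choose reaction temperatures only if VCL is present and the particles shrink between 20 and 50 °C. Otherwise, remake the support, preferably with a long-spacer pyrazole methacrylate. Adding the original comonomer about three minutes after initiation also helps, but some enrichment remains.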